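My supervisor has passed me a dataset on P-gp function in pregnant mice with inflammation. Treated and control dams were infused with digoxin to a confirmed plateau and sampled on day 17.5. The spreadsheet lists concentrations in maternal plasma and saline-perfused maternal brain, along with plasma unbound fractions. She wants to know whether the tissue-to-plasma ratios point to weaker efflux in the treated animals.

Digoxin in pregnant mice makes me check which barrier is being measured. It is a poor reporter for transfer to the fetus, because placental P-gp lies between two syncytial layers whose gap junctions seem to let narrow, poorly permeable drugs go around it. For fetal ratios I would have wanted paclitaxel.

These samples are maternal brain, though. There P-gp faces the blood on a single endothelial layer, and there is no equivalent route around it. Complete loss of the pump raises brain digoxin by tens of times, so the probe has plenty of range. I'll analyse the data as intended.

For each dam, I'll divide the brain concentration by the unbound plasma concentration, which is total plasma concentration times unbound fraction. Then I'll compare log ratios between groups and report the fold change with its confidence interval. The plateau is confirmed and residual blood was flushed out, so neither needs further work. A higher ratio in treated dams would support reduced efflux at the maternal blood-brain barrier, and that is how I'll word the conclusion.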